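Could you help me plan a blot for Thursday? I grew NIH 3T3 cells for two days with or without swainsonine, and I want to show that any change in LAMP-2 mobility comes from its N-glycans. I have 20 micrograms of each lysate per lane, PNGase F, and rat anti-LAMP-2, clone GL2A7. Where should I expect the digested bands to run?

They should run around 40-50 kDa, but you probably won't see them with GL2A7, which tends to stop recognizing mouse LAMP-2 after PNGase F. Get an antibody validated on the deglycosylated protein. One against the cytoplasmic tail of an isoform your cells express is a good candidate. Run each digest beside an identically handled sample without enzyme, and probe duplicate blots with the two antibodies. That also checks GL2A7 in your hands, which matters because reports are few and conflicting. Use the new antibody to judge whether treated and control bands converge.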